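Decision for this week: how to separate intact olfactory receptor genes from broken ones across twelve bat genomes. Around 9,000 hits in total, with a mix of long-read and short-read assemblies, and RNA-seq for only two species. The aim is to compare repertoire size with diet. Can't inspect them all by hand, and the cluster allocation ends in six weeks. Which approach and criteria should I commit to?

Commit to one automated pipeline based on open reading frames and alignment to known intact mammalian olfactory receptors. Don't filter on predicted helix counts or on expression, which you have for only two species. Even well-rated predictors can miscount many intact GPCRs. How often varies by tool and dataset, so if you want counts as a warning flag, test several predictors on known intact receptors first.

Merge overlapping hits, extend each by about 1 kb on both sides, and extract the longest ORF, since the coding region is normally one exon. Remove other GPCRs by reference searches, then align with MAFFT.

Call a gene intact if it has a start and stop, encodes at least 250 residues (most have about 310), and spans all seven helices in the alignment without large deletions. Call it a pseudogene if a stop, frameshift or deletion disrupts that core, using protein-to-genome alignment to expose frameshifts. Classify otherwise undisrupted genes that hit a contig end or gap as truncated.

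Assembly quality is your main risk. Short reads collapse similar copies, while poorly polished long reads introduce false frameshifts, so check read depth and single disruptions against raw reads where available. Pilot on one assembly of each type, inspect about 50 calls, and freeze the rules by week two.

Test diet with phylogenetic regression, using intact counts and then intact plus truncated. Repeat with a 280-residue cutoff and with long-read assemblies alone. With twelve species, keep diet categories few, and check first that they don't simply track sequencing technology.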